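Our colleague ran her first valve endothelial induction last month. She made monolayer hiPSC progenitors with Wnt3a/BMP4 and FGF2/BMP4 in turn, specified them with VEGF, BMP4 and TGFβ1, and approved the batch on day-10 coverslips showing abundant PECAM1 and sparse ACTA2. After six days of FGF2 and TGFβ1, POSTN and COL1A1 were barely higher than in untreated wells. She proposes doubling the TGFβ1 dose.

Before raising the dose, she should compare her untreated wells with day-10 material. Her specification mixture can yield clean coverslips and still leave cells that become mesenchymal unaided, so both groups may have changed. Unless the controls held, I recommend starting again with VEGF alone, 100 ng/mL in E6, from day 4 and leaving controls in it through day 16. Experience elsewhere is mixed, and drift sometimes comes later, so she should follow PECAM1 and nuclear NFATC1 over time and approve batches only at the endpoint.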